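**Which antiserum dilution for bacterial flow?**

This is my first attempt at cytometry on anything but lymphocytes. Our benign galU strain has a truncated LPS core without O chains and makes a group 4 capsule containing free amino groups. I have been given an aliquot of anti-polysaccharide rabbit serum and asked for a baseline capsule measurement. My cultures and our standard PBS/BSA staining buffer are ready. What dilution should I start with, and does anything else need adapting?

The customary approach is to wash and stain live cells to spare the epitopes, but here that can give low readings that wander between preparations. Your capsule is loosely attached and probably comes off along the way. Fixative added at the end will not bring it back.

Instead, spin a mid-log culture down softly, just once, and take it up at 2 × 10^7 cells/mL in plain PBS plus 0.5% formalin. Don't use your staining buffer yet, because BSA consumes formaldehyde, as do Tris and glycine. Mix overnight at room temperature, wash, and only then stain, testing serum from 1:500 to 1:10,000. Subtract the secondary-only mean from each sample's mean.

The amino groups you might want to protect probably help, by letting formaldehyde bind the capsule to the cell. Polyclonal binding can tolerate this, although that is known for only one polymer. Try a few separate cultures each way, including a nonproducer and preimmune serum, and stay with fixation if it improves brightness and consistency without raising those controls.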